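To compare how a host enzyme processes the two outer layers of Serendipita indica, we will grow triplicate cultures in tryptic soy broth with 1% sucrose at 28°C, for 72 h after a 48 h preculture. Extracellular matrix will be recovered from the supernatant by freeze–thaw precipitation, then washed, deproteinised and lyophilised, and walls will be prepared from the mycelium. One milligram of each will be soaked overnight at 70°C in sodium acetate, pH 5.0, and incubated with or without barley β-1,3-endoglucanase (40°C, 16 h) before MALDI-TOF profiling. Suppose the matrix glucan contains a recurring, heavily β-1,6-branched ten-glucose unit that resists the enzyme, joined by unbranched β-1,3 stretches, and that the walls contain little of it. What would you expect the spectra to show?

The obvious expectation is that the two layers will give clearly different digests. The enzyme should cut the unbranched β-1,3 stretches of the matrix and release the resistant unit intact, giving a prominent ten-hexose ion near m/z 1661.5 as the sodium adduct, probably with weaker neighbours 162 apart and some short oligosaccharides from the linkers. Walls should give mainly short glucan fragments, to the extent that their glucan is accessible, with little or no ten-hexose peak. Samples without enzyme should show few oligosaccharide signals.

This reading could be undone if the main fragment came from the broth, since the matrix is recovered from spent medium. That would require a medium polymer that precipitates with the matrix, survives washing and yields a decasaccharide on treatment with a β-1,3-glucanase. Tryptic soy broth with sucrose is a poor candidate. Its glucose, sucrose and small soy sugars are soluble and wash away, and it lacks yeast extract, the usual source of branched β-glucan in media. Any free oligosaccharide carried over would also appear without enzyme. The medium could affect how much matrix is made or how often it branches, but both layers come from the same cultures, so their comparison remains fair.

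The straightforward expectation therefore holds. The spectra should show an enzyme-dependent decasaccharide that is prominent in the matrix and scarce in the walls, with its mass establishing ten hexoses and its branching left to linkage analysis or NMR.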